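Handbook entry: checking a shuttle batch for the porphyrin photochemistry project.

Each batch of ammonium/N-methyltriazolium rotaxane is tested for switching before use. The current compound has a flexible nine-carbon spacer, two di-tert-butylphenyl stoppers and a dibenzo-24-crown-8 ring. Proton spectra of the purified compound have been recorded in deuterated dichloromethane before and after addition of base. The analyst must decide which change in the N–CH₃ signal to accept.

The crown here carries no pendant group. A downfield methyl shift is expected when a flexibly tethered porphyrin can fold over the vacant triazolium, probably giving shielding that is lost on switching. This compound has no porphyrin, so the usual reading applies.

1. Expect the N–CH₃ to move upfield, because the arriving crown shields it.
2. Check that the triazolium C–H moves downfield and the CH₂ groups flanking the ammonium move upfield, because these independently report switching.
3. Accept the batch if all three agree, since together they place the ring on the triazolium.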